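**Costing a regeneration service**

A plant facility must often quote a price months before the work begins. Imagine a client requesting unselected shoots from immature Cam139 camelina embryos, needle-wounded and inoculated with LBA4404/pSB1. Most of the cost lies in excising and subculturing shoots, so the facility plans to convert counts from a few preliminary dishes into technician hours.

Those dishes must undergo wounding and inoculation together. The pair yields more than twice the shoots of wounding alone, so an uninoculated count, marked down for infection, budgets for under half the transfers. The contribution of the bacteria, as against their accompanying media and handling, is unresolved and does not affect the costing. If the client also wants transgenic plants, price them from a separate yield estimate under hygromycin. For the unselected work, quote hours as embryos ordered × shoots per fully treated pilot embryo × hours per shoot.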